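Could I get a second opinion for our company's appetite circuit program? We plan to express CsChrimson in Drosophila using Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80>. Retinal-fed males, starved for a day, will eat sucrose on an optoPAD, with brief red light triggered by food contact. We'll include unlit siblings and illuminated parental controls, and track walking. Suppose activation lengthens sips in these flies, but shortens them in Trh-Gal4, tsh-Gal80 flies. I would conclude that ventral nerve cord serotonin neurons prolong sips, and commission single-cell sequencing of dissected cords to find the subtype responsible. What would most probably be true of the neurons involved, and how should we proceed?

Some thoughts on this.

The unlit siblings and illuminated parents cover most effects of red light and genetic background, while tracking should expose gross motor arrest masquerading as long sips. The behavioral difference can reasonably be taken as real. The harder issue is whether the two genotypes divide Trh neurons cleanly into brain and cord.

They use different logic. The tsh-Gal80 transgene suppresses Gal4 where tsh is active around the time of testing. Flp removes the Gal80 cassette permanently, so any cell that expressed tsh-LexA during development, or descended from one that did, can express CsChrimson if it is Trh-Gal4 positive in the adult. The two populations therefore need not be complementary. Nor is tsh specific to the cord, since it patterns the trunk broadly, and red light reaches peripheral tissues too. Opposite effects imply that different cells are recruited, but do not locate them.

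The candidates thus include cord neurons, brain neurons with a history of tsh expression, and peripheral neurons, particularly those serving the gut. Ascending cord neurons could prolong sips, but serotonergic innervation of the foregut and the feeding circuits of the subesophageal zone have more direct access to ingestion. Their cell bodies would be discarded in a cord dissection, and sequencing would still return plausible serotonergic subtypes, giving no sign of the mistake.

The responsible neurons most probably have a history of tsh-LexA expression, with a substantial risk that they lie outside the cord. Enteric or subesophageal cells are the leading alternatives, although that location is a tentative inference.

Sequencing should wait. First, image tagged CsChrimson with serotonin staining in both exact genotypes, covering brain, cord and foregut with the hypocerebral ganglion attached. Second, if the flip-out labels cells outside the cord, activate those and the cord cells separately with narrower drivers, then sequence whichever population reproduces the longer sips.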